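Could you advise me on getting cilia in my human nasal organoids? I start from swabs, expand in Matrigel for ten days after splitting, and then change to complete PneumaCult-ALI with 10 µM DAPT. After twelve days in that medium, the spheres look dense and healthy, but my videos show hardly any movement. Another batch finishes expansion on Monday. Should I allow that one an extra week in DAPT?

Reading this as slow maturation could cost you a week without fixing anything. Focus through those dense spheres and look for a cavity. Nasal organoids often lack the one that lung organoids form readily, and cilia probably need that interior space. If yours are solid, use this plan.

1. On Monday, image the new batch and change to Advanced DMEM/F-12 containing just 1% each of your HEPES, GlutaMAX and penicillin/streptomycin stocks. This is the step that opens the lumens, so leave out every growth factor and inhibitor, including DAPT.
2. On Wednesday, give fresh medium of the same kind.
3. On Friday, check that both the hollow fraction and lumen size have risen. Start your usual differentiation medium and renew it every two days.
4. Six to ten days after Friday, inspect the inner rims at about 400×, counting motionless organoids as well as beating ones.

Not every laboratory sees a benefit, so run a few wells on your old schedule. If a donor stays solid, you can compare other pretreatment lengths, although those are unvalidated.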